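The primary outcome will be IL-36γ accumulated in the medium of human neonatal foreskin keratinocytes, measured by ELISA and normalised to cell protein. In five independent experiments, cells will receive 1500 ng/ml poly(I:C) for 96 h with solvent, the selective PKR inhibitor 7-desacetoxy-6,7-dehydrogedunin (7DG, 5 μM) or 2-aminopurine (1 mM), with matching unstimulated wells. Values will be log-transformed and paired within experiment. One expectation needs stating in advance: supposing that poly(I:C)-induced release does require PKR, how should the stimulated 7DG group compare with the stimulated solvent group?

Poly(I:C) mimics double-stranded RNA and should raise IL-36γ in the medium well above the level in unstimulated wells. The stimulated solvent group defines that full response. If PKR is a necessary step between sensing the RNA and releasing the cytokine, inhibiting it should remove some or all of the increase.

This prediction depends on 5 μM 7DG inhibiting PKR to a useful degree. That concentration is within the low micromolar range in which the compound is used on cultured cells, and it is a small, lipophilic molecule that should enter keratinocytes readily. Inhibition also need not be complete. A partial block of a required step would be expected to give a smaller reduction in the same direction. To hide the dependence altogether, the dose would have to be nearly inactive, and nothing in this design gives reason to expect that. The 2-aminopurine arm provides a chemically unrelated comparison, although its lower selectivity makes it supporting evidence.

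For each experiment, the log of normalised IL-36γ in the stimulated solvent wells will be subtracted from that in the stimulated 7DG wells. The mean of the five differences will be back-transformed and reported as a geometric mean ratio with its 95% confidence interval. Pairing removes differences in overall responsiveness between cultures, normalising to protein allows for differences in cell mass, and the unstimulated wells show whether either inhibitor shifts basal release. An interval lying wholly below one will be read as reduced release, with a similar fall under 2-aminopurine strengthening the attribution to PKR.

If release requires PKR, the stimulated 7DG group should therefore have clearly less IL-36γ per unit of cell protein than the stimulated solvent group, falling towards the unstimulated level without necessarily reaching it.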